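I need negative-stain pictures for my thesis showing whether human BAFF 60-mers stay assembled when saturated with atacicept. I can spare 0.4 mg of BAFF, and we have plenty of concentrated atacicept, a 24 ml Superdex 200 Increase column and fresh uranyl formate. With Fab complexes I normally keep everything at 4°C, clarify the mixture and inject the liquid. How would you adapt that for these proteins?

Keep the pellet from your cold spin and warm it to room temperature. This complex comes out of solution almost entirely on ice, so your Fab routine would purify only free atacicept. The solid is easily mistaken for irreversibly crosslinked protein, yet warming returns it to intact, coated particles.

Begin with both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl. You want 2.5 receptor dimers per BAFF subunit, so multiply the BAFF mass by 2.5 and by the ratio of receptor dimer to BAFF subunit molecular weight. Your 0.4 mg needs about 4.2 mg of atacicept. A total volume of 135 µl puts them near 3 and 30 mg/ml.

Chill a small portion and confirm that it clears when rewarmed. If it does, give the rest an hour on ice and spin briefly at 4°C. Hold on to the supernatant until you have checked it for BAFF, since dilute mixtures may precipitate less fully. Dissolve the pellet in the same buffer at room temperature, and do any clarifying spin without refrigeration.

Run your column at 0.6 ml/min with the resin, buffer and collector all at room temperature. Take the early peak, ahead of free receptor, and leave those tubes off ice. Verify both proteins by SDS-PAGE, dilute to about 20 µg/ml, and stain with 2% uranyl formate.

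Make a grid of BAFF alone too, because single complexes and aggregates can both elute near the void. Expect diameters of about 220 Å for bare cages and 340 Å for coated ones.

You could also work warm throughout, at the cost of loading more free receptor. Experience with this preparation is limited and its yield is unknown, so follow your BAFF on the gel. Only if warming fails to clear the sample should you turn to dilution, more receptor or a monovalent binder.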